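A cancer biologist naturally assumes that living melanoma cells, injected in equal numbers, will make similar tumours. Yet B16F10 cells that have been crowded in the dish darken and make smaller or fewer tumours, despite high viability. They have probably shifted towards a mature, slower-growing state.

A microbiologist meets something similar when testing whether blood serum kills a probiotic. A strain that dies after growth in rich broth can multiply in the same serum after growth in minimal medium. The mechanism is unknown. In both cases, a uniform test partly reports how its subjects were kept beforehand.

Consider a worked case.

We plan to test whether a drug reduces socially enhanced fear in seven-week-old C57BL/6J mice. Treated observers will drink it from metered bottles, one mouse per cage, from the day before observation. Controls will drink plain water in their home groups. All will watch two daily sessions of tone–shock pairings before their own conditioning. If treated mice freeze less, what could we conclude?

The conditioning chamber corresponds to the injection or the serum, and the cage to the dish or broth. The two arms arrive with different social histories. The analogy cannot give the direction, but limited evidence in this strain does: isolation pushes freezing down. An inert drug could therefore look effective, and the result would not establish a drug effect.

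Isolating C57BL/6J observers from 24 hours before observation weakens their subsequent fear acquisition, by an unknown mechanism. Keep both arms in stable groups of about four for two to four weeks, and return them to those cagemates between sessions. Give drug or vehicle by a brief individual oral dose, and limit solitary holding before conditioning to about 15 minutes.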